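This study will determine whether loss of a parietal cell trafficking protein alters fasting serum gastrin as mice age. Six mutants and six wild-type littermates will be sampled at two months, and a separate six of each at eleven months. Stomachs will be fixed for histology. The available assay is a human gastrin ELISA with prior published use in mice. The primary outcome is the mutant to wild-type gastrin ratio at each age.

No genotype comparison will be interpreted until the assay has detected a known elevation in mouse serum. Prior publication and a good standard curve are insufficient, because a human ELISA can miss established mouse hypergastrinaemia. The supporting evidence is slight and the cause unknown, so we will assess this kit directly.

1. Positive controls will be four mice from a line that cannot secrete acid, accompanied by four matched normal mice. We will record the expected fold elevation beforehand.

2. All animals will be fasted equally. Blood will go immediately onto ice and be separated cold. Serum will be held at −80 °C, with one aliquot left unthawed.

3. The plate will carry duplicate study samples in 48 wells. Standards and blanks, biological controls, and spikes and dilutions will take 16 wells each. High-gastrin serum will be diluted into the normal range, since detecting an extreme value does not establish sensitivity to a doubling.

4. Controls will be analysed first. With d = mean ln positive − mean ln normal, the fold change is exp(d). Its 95% interval is exp(d ± t × √(s₁²/n₁ + s₂²/n₂)), where s is each group's standard deviation of logs, n is its size and t uses Welch degrees of freedom.

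5. Acceptance requires clear separation near the expected magnitude. Absent or strongly compressed separation will render the run uninformative, and reserved serum will go to a mouse-validated radioimmunoassay. Passing technical checks will not override this rule, because human spikes do not test recognition of mouse hormone and cross-reactants may dilute linearly.

6. After acceptance, the same calculation will compare genotypes within each age, since a difference may emerge late. If positive controls are unavailable, we will not claim unchanged gastrin or use the intervals to exclude an effect.

7. Parietal cells per gland will be counted at matched anatomical sites. A deficit accompanied by apparently normal gastrin will trigger a second assay.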